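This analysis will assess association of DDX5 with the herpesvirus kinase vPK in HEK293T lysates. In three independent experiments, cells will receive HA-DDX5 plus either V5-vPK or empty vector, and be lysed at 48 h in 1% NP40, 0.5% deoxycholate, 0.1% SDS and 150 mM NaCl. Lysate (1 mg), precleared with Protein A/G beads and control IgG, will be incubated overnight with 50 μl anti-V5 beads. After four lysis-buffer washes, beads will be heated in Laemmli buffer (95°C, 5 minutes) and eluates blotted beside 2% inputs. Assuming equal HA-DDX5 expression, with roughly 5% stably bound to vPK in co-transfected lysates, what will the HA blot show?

A misleading result with clean controls would require HA signal to appear in the vPK pull-down for some reason other than association. Heating in Laemmli buffer does release proteins stuck non-specifically to beads. However, the empty-vector sample contains equal HA-DDX5 and meets the same beads, so such sticking would show there too. To rival the expected signal, several percent of the HA-DDX5 would have to remain on the beads despite preclearing and four washes in mixed detergent, which is unlikely.

Eluted antibody is another possible source of bands. Reduced heavy and light chains run near 50 and 25 kDa, however, resolving from HA-DDX5 at about 70 kDa, and would appear in both eluates.

What the empty-vector control cannot reveal is recovery that depends on vPK but is indirect. DDX5 binds RNA, so RNA or another protein could bridge the pair. That is plausible and would matter for a claim of direct binding, but it does not change the prediction for a stably associated fraction.

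The HA blot should therefore show equal bands near 70 kDa in both inputs, a clear band in the V5-vPK eluate, and little or none in the empty-vector eluate. The bound fraction corresponds to the HA-DDX5 in 50 μg of lysate, against 20 μg for the input. If the whole eluate is loaded, its band should be up to roughly 2.5 times the input band, with incomplete capture and wash losses lowering that ratio.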